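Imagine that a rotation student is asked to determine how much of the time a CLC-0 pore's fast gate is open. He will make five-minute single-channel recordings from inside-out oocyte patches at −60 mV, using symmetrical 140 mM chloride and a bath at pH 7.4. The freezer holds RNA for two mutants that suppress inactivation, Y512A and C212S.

**1. Which RNA should he inject, and why?**

He should take C212S, which essentially never closes for more than 100 ms in these conditions. Y512A still shuts both pores frequently. Some of these events look like normal fast closures, so cutting out only the obvious pauses can leave his answer too low.

**2. Are those brief extra events slow gating?**

They probably are, because acid, which favors inactivation, makes them more prominent. However, a further closed state in each pore could contribute. Binomial occupancies would not settle this, as independent pores with that state also produce them.

**3. How should he calculate the answer?**

With either RNA, he should assign three levels to a trace filtered at 100 Hz and omit all zero-current stays beyond 50 ms from every total. Then Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), with Tₙ the remaining time with n pores open. This workable, though not demonstrably best, limit costs under 1% of fast closures if they average 10 ms. He should confirm that average, then report Po, the fraction of time omitted, and the effect of limits between 40 and 100 ms.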